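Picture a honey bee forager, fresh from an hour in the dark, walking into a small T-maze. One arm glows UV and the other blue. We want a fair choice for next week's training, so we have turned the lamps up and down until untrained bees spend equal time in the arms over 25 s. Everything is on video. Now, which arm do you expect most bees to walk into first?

Bet on blue, by roughly two to one. Time is approximately entries multiplied by length of stay. Bees linger in UV, so we got equal totals by dimming it until fewer went in. That explanation is unproven and mazes differ, so check the videos: tally first entries, then plot occupancy each second and watch for UV overtaking.

If next week's score is first entry, vary the intensity ratio and find where half choose each arm. If it is time, balance time over exactly the test's duration. Always calibrate on what you will score.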